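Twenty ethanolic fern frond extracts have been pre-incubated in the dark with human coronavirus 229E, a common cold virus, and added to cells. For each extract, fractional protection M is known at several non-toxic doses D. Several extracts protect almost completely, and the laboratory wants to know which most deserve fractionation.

Fronds contain chlorophyll, which readily yields antiviral pheophorbide A. A mass fraction f, measured by HPLC, delivers concentration fD. Titrating pure pigment in the identical assay gives its protection curve, P. If nothing else acts, M = P(fD), which traces can bring near one even without illumination. A high M therefore cannot establish another active. The unexplained part is E = M − P(fD), so prioritize strongly protective extracts with E significantly above zero, diluting whenever P nears one. Because laboratories' findings conflict, verify that P(fD) is appreciable in your system.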